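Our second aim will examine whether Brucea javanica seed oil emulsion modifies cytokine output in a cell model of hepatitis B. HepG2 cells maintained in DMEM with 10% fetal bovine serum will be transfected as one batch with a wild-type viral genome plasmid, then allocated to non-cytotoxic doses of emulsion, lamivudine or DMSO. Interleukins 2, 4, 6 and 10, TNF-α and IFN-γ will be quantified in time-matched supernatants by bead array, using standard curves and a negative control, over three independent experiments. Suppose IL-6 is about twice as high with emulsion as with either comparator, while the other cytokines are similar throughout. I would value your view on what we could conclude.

If this result proved misleading despite good standards and a clean negative control, I would first suspect something present only in the treated supernatants. Residual oil or surfactant could alter bead background or antibody binding, which standards in diluent would miss. That matters most near the detection limit, and HepG2 cells secrete little IL-6. However, all six bead populations share the sample and reporter, so a general background shift should move other cytokines too. A reproducible doubling confined to IL-6 makes that explanation unlikely, provided the values lie within the quantifiable range. Spiking IL-6 into emulsion-containing medium would check it cheaply.

Next I wonder whether the wells could contain different numbers of producing cells. That would take roughly a twofold difference, which is implausible with one transfection batch, non-cytotoxic doses and matched collection times.

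The remaining way I could go wrong is attribution. DMSO does not reproduce the emulsifier, and every well contains the viral plasmid, so these comparisons cannot assign the response to the oil itself or show that it depends on hepatitis B. Your aim concerns the emulsion in this model, though, so that limits the wording without undermining the result.

I would conclude that the emulsion, at non-cytotoxic doses, roughly doubles supernatant IL-6 in HBV-transfected HepG2 cells relative to lamivudine or DMSO, with no detectable change in the other five cytokines. Any below the assay limit, as IL-2, IL-4 and IFN-γ may well be, should be reported as undetected. Crediting the oil specifically would need an oil-free formulation, and claiming that IL-6 mediates an antiviral effect would need viral measurements with IL-6 blocked.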